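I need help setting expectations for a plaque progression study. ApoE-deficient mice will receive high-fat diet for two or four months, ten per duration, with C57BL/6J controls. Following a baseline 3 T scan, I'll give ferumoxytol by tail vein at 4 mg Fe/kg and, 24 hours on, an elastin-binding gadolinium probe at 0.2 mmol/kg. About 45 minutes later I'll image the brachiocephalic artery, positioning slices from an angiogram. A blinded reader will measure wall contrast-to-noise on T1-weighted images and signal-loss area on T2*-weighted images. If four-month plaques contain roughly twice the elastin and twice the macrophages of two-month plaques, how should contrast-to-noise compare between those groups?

Wall signal on a T1-weighted image reflects how quickly water protons relax, whichever agent causes it. At 45 minutes, much of the unbound gadolinium probe has left the blood, so enhancement should mainly follow probe retained on elastin.

The competing source is ferumoxytol, which could brighten the wall through T1 shortening or darken it through T2* decay. Because macrophages also double, its contribution would not cancel between groups. To change the ranking, however, the extra iron would have to remove all the signal gained from doubling elastin. The dose is modest, about 0.07 mmol Fe/kg, and with a mouse blood half-life of roughly an hour to a few hours, little remains circulating after a day. Most goes to liver and spleen. The fraction in plaque is clustered in lysosomes, which weakens its T1 effect, while the short echo time of T1-weighted imaging limits darkening. As a rough illustration, iron causing 30% signal loss at a 15 ms echo causes only about 5% at 2 ms. If elastin did not increase, the expected picture would therefore be a larger T2* signal-loss area with little change in T1 contrast.

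Proportionality is a smaller issue. Contrast-to-noise includes native wall signal and enhancement of normal medial elastin, and it depends on probe concentration per voxel rather than total plaque content.

Contrast-to-noise should be clearly higher at four months than at two, with controls lowest, although the increase will probably be less than twofold. The preceding ferumoxytol dose is unlikely to distort that comparison materially.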